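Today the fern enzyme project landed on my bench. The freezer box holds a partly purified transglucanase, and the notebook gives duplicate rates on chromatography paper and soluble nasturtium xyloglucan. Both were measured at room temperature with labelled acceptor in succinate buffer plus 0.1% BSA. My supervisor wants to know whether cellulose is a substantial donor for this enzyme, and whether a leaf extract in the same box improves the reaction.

The BSA concentration is what I must settle first. At 0.1%, enzyme probably lodges on the fibres and meets only nearby chains, so paper could look much worse than it is. Agreement between duplicates tells me nothing about that.

I will make mixes with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA and spot 20 µl onto every 20 mg piece. Xyloglucan gets the whole series too. I expect paper to benefit greatly by about 3% and xyloglucan hardly at all, but that expectation comes from a single plant enzyme. Should both rise, I may simply be keeping mine stable.

Next I need to know what the paper holds back. I will spot each mix without acceptor, leave it overnight in a damp chamber, and elute into buffer for six hours. Parallel aliquots will get the same handling without paper. Assaying everything on xyloglucan lets me calculate recovery as eluate activity over control activity. If extra BSA frees more enzyme, adsorption becomes a credible explanation.

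My working concentration will be the lowest that gets paper near its top rate, and it goes beside every ratio I quote. If the ratio keeps shifting with BSA, I cannot call it a preference.

Accessibility is a separate matter. Paper treated with 6 M NaOH may be around ten times better than untreated paper, so each needs its own reported titration. I must watch for hemicellulose coatings, which can cut the rate by over half. I will also use an incubator and record its setting, because the donors may have different temperature optima.

Only then will I try the leaf extract, with high BSA already present, since any protein might help just by covering sticky surfaces. I will tell my supervisor that the answer describes these assay conditions. It does not prove inherent specificity, and cellulose could contribute considerably less in the fern's walls.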